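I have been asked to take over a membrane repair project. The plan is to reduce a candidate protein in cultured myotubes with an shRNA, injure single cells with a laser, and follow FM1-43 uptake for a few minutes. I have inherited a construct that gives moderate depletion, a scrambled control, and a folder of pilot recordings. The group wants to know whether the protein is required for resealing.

A quick tally of obvious dye failures could make an important protein look dispensable. Leftover protein probably varies among cells, and around half might give slow rises or high plateaus that I cannot honestly classify. I need to see what becomes of them.

I will plate on gridded glass, photograph and number my targets, wound them in 2 mM calcium, and revisit each position an hour later. My main number will be missing wounded cells over all wounded cells, compared with the scrambled group. Every cell counts, whatever its curve did. Repaired, unrepaired and undetermined traces will be listed beside that.

I also need myotubes to begin with. Depletion can block fusion, as it can with annexins, in which case I will transduce roughly eight hours into differentiation.

Other groups have had mixed results, so I must test the readout here. Unwounded neighbors should stay attached, remaining cells should pass a viability stain, and clear dye failures should predict loss. Even then, I will miss repair that is merely slow.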